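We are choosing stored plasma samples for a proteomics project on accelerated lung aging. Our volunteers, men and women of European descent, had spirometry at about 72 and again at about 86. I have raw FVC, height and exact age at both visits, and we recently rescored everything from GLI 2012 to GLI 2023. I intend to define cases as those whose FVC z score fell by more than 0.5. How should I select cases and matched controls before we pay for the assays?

First establish how much of each fall comes from the reference, because that decides who becomes a case.

GLI 2023 used a single weight for each ancestry group within each sex. Europeans have the largest volumes and still dominate the oldest weighted data, and the fit apparently absorbed that changing mix as a gentler decline. It even leaves the range of the older equations. At average height, its FVC exceeds the 2012 European value after about 78 in women and 91 in men. A volunteer who tracks the 2012 curve exactly will lose z score and could enter your case group.

1. Calculate both predictions at both visits. Plot them by sex across your heights and mark the crossovers, which come sooner in taller people.
2. Verify the rescoring with new percent predicted = old percent predicted × old prediction / new prediction. Scores should rise before the crossover and drop beyond it.
3. Calculate each reference's relative annual decline as 100 × [P(age) − P(age + 1)] / P(age), where P is predicted FVC. The 2012 groups should agree, which checks your code. In later life, expect GLI 2023 decline to be roughly a third smaller in women and a quarter smaller in men.
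4. For each volunteer, construct a follow-up FVC that holds their 2012 z score constant. Score it with GLI 2023 to see how much of your 0.5 threshold the reference alone uses up.
5. Define cases again with GLI 2012 Other, which averages the four groups while keeping their age trajectory.
6. Prioritize people who are cases under both references, and match them on sex, age and height to people who are controls under both.

Report the recommended GLI 2023 analysis, adding the Other analysis wherever conclusions differ. Data in the very old are thin, so neither curve is established as the true course of healthy aging.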